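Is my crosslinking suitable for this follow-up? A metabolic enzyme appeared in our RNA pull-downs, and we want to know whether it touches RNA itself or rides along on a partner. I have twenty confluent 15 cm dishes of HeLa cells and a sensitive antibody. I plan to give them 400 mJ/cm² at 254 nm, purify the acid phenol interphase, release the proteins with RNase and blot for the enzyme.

Yes, go ahead with UV. Its low protein yield becomes a problem when you are searching for new binders in scarce material, or passing the sample through a second enrichment. In those cases, 0.1% formaldehyde for 10 minutes is the better choice because it recovers much more.

You have plenty of cells, and you are asking whether one protein contacts RNA directly. UV joins proteins to RNA they actually touch. Formaldehyde can also join an enzyme to its RNA-bound partner, so it could give a band under either of your explanations.

Irradiate as planned and take the interphase through three separations. Precipitate and resuspend it, digest with RNase A/T1, then separate once more and blot the protein from the organic phase. Load equal fractions of unirradiated and no-RNase preparations alongside, with hnRNP C as a positive control and histone H3 as a negative one.

A band that depends on both irradiation and RNase supports direct contact. A missing band is less conclusive, because some true binders crosslink poorly.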